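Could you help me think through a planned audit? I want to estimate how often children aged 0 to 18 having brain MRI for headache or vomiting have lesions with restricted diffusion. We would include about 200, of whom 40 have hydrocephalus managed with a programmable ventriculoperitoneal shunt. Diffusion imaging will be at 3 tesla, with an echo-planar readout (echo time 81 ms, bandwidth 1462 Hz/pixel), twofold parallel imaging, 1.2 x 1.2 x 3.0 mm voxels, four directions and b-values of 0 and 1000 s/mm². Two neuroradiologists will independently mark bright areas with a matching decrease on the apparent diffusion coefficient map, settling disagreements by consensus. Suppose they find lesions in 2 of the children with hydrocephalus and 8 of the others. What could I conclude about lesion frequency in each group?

The final count depends on a lesion surviving every step from tissue to reader. Restricted water retains more signal at b = 1000, but that signal must first be excited, refocused and placed in the right voxel. Programmable valves contain permanent magnets, which disturb the field well beyond the valve itself. Nearby signal is lost, while signal further out is displaced, because an echo-planar readout has very low bandwidth in the phase-encoding direction. Your 1462 Hz/pixel applies to the other direction, and twofold parallel imaging only roughly halves the distortion.

At 3 T, I would expect a void and distorted rim extending roughly several centimetres, depending on the valve model. That is enough to hide a substantial part of the underlying hemisphere. The diffusion coefficient map is calculated from those same damaged images, so it cannot recover the tissue. Displaced signal can also pile up into bright false lesions, although your map requirement and experienced readers should reject most of these. Missed lesions are the larger problem, because both readers will see the same gap and agree that there is nothing to mark.

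The child is then counted as negative despite being only partly examined. This loss falls specifically on the shunted group, and just one hidden case would move its rate from 5% to 7.5%.

You could therefore report 8 of 160, or 5% (95% interval roughly 2 to 10%), for the other children. The 2 of 40 is also 5% (roughly 1 to 17%), but describes only lesions in visible brain and may underestimate the whole-brain frequency. It would not show that the groups are alike. Have readers record the unassessable regions, classify affected scans as incomplete, and compare the same visible regions in both groups. For better coverage, add a non-echo-planar sequence such as turbo spin-echo diffusion, accepting that a smaller void will remain.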